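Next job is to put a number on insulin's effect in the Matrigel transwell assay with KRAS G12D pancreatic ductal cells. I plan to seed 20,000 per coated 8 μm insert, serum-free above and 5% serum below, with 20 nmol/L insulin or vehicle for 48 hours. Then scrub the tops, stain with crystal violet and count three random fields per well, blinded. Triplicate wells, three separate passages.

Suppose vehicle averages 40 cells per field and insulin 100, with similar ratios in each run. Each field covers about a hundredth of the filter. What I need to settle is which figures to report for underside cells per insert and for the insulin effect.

Report about 4,000 underside cells per insert with vehicle and 10,000 with insulin. The insulin effect is 2.5-fold, which is a 150% increase, or about 6,000 extra cells per insert.

Each field covers roughly a hundredth of the filter, so the mean count per field is multiplied by 100. Three fields sample only about 3% of the area, making the totals estimates, but random, blinded selection should not favour either group. The area factor cancels in the ratio.

Could division over 48 hours affect these figures? Insulin can promote growth, which would matter if I converted the totals into percentages of seeded cells that invaded. The quantity here is cells present on the underside, and that count is valid however they arose, so I will label it "underside cells per insert at 48 hours."

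I will average fields within wells and wells within each passage, then report the mean and spread of the three passage-level values and ratios, with n = 3.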